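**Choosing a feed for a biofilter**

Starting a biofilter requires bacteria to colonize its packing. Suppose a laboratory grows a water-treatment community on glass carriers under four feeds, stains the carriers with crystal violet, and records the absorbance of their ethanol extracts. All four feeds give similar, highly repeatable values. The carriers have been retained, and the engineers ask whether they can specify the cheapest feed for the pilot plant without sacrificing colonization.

An extract's absorbance reflects both the dye originally bound and the proportion released. Feeds that change biofilm density or matrix composition may change that proportion, so a heavily colonized carrier can appear ordinary. Repeatability offers no protection, and a choice based on price would inherit the error.

Before ranking the feeds, measure what stayed behind. Cover every drained carrier with 10% (v/v) acetic acid, matching the ethanol volume. After one hour, read at 570 nm against the acid. If stain persists, repeat across all feeds until readings approach the blank. Process uninoculated carriers from each feed alongside them.

Using separate standards for each solvent, calculate:

Dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

Add the fractions for each carrier and rank the feeds by these totals, reporting the fractions as well. The ranking may or may not change. Treat the cheapest feed as equivalent in staining only if the confidence interval excludes a meaningful shortfall. Since matrix also takes up dye, verify cell abundance separately if the design depends on it.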